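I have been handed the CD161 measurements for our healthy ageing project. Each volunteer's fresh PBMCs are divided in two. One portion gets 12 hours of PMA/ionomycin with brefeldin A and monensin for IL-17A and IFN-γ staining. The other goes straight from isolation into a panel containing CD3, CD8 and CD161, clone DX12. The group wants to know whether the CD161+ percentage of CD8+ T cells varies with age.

I will stain CD161 on the surface, before fixation, as usual. The mention of PMA/ionomycin made me check which cells receive the antibody. That treatment sharply reduces surface CD161, apparently by driving it inside, and a surface stain then misses positive cells. If I were measuring it in the cytokine portion, I would add DX12 after permeabilization, alongside the cytokine antibodies, to recover some of that signal.

But my portion comes directly from isolation and never meets the stimulus, so there is no induced loss to recover. Permeabilizing would add work and could bring in background or an intracellular pool that nobody asked about.

I will apply the viability dye, block Fc receptors, stain CD3, CD8 and CD161 together, wash and acquire. A fluorescence-minus-one control will set the gate. For each volunteer, I will divide live CD161+ CD8+ T cells by all live CD8+ T cells, express that as a percentage, and relate it to age.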